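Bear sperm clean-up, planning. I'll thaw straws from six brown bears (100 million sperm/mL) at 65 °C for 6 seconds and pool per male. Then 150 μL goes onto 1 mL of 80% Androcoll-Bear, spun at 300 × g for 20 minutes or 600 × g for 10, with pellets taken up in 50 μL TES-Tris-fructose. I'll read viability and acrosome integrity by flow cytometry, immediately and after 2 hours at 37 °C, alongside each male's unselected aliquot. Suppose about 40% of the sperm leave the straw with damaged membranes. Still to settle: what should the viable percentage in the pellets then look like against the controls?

The pellets should be clearly richer in viable sperm, at a rough estimate 75–90% against about 60% in the unselected controls. Intact, motile sperm are dense and pass through the colloid readily, while most membrane-damaged cells stay at the interface or within the layer. Acrosome integrity should improve too, at the cost of recovering only part of the 15 million sperm loaded.

Could the harder spin injure cells or drag down poorer ones, enough to distort this? Force multiplied by time is 6,000 g-minutes in both protocols, so sperm sediment about equally far and similar populations should reach the bottom. Also, 600 × g for 10 minutes is ordinary handling for sperm, and it would have to kill roughly a quarter of the selected live cells to erase the gain. I therefore expect much the same enrichment from either spin.

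After 2 hours at 37 °C, viability will have fallen in all tubes, with the selected samples probably still above each male's control.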